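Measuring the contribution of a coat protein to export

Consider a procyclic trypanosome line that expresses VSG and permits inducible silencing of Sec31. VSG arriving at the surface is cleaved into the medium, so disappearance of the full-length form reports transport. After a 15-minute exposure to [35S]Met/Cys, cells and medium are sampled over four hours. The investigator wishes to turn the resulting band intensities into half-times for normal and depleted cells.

The customary chase is a tenfold dilution into complete medium, but this can allow up to 30 minutes of further incorporation, masking early loss and inflating half-times. Cycloheximide should therefore be present from the moment of dilution, equally in both cultures, unless a pilot shows it to be unnecessary. Evidence for the problem covers few lines. To test yours, measure full-length plus released VSG repeatedly over the first half hour, with and without drug, trying 10–100 µg/mL. If the untreated total increases, use the minimum dose that holds it constant.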